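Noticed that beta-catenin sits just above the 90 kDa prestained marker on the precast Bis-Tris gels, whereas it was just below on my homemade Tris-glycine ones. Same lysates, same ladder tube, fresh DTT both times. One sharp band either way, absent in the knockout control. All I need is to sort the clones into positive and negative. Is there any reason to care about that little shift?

No, go ahead and sort your clones. One sharp band at about the right size that disappears in the knockout is convincing beta-catenin. Prestained markers migrate differently in Bis-Tris and Tris-glycine systems because pH and buffer affect the dye-coupled proteins, so a nearby band can easily swap sides. The ladder's datasheet usually lists apparent sizes for each system.

For the screen:

- Use one gel type, with parental and knockout lysates on each gel, and score against those.
- Check Ponceau or a loading control so that an underloaded lane isn't called negative.
- Retest faint or clearly smaller bands, and give the negatives you plan to keep a longer exposure to catch residual protein.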